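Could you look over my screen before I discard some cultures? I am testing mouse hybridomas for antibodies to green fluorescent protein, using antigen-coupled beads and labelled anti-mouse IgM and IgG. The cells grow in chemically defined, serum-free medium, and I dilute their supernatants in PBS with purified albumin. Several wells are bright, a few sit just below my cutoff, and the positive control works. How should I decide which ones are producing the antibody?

Weak bead signals can be hidden when untreated serum brings active complement into the well. That effect varies between labs and is checked by comparing heated and unheated aliquots. Your cultures and diluent contain no serum, however, so there is no reason to heat anything. Score the screen as usual, setting each isotype's cutoff at the mean plus three standard deviations of supernatants from unrelated hybridomas in the same medium. Keep wells that exceed it and leave antigen-free beads at background. Retest borderline cultures after a few more days of growth before discarding them.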